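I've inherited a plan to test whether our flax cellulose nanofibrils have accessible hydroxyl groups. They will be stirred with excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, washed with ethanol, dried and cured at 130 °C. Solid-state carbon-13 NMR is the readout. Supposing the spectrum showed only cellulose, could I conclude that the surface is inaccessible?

This test treats retention as a measure of reactivity, yet it cleans the sample before supplying the conditions for bonding. Whenever a probe can be removed before it has had its chance to react, a receptive surface and an inert one give the same blank.

My probe is the silane, its chance comes at 130 °C, and the ethanol gets there first. Fibrils treated at pH 4 and washed this way retain nothing detectable, probably because too little condensation occurs in the bath. I would be condemning the flax for a result that the procedure itself produces.

A fair attempt at modification needs pH 8, where the silane stays through washing. I'll hydrolyse it at that pH for two hours, then give it 24 hours with the fibrils, unheated, at about 60 mmol/g. After washing and curing, I'll look for alkyl signals at 12–33 ppm and a positive zeta potential, with untreated fibrils as the control. Even success won't prove that hydroxyls reacted, because deposited polysiloxane gives the same signals and pH 8 also makes aggregates. I'll report it only as wash-resistant cationization.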